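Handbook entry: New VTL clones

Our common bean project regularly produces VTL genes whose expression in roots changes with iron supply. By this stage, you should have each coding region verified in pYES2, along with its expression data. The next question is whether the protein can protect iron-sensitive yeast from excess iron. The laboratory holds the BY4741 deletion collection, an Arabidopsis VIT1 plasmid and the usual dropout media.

Start with DY150 Δccc1, even though you will have to request it.

1. **Obtain the mutant and its parent.** This W303-derived background can reveal VTL rescue that is absent in our collection's BY4741. Deleting CCC1 in another W303 strain is a fallback that needs validating.
2. **Make all controls in that background.** Use the parent with empty vector and the mutant with empty vector or VIT1. Add a known complementing VTL if available, because VIT1 rescue does not prove that weak activity is visible.
3. **Spot fivefold dilutions on uracil-free galactose medium with and without 5 mM FeSO4.** The unsupplemented plate exposes unrelated growth defects. Titrate the iron if the controls separate poorly.
4. **Judge growth against the empty-vector mutant.** Real rescue may be incomplete.
5. **Repeat any BY4741 negative in DY150 before interpreting it.** Picking further colonies cannot uncover a problem that they all inherit.

This preference rests on sparse evidence, and BY4741 may suit some transporters. To find out for your clone, plate both hosts side by side.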